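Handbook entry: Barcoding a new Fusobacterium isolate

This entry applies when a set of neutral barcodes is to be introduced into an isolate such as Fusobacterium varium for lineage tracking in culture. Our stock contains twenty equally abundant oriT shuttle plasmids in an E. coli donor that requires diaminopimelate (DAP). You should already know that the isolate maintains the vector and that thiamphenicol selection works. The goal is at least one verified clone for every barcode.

Test an ethanol pretreatment of the recipient before committing the pool. In F. animalis, ethanol can improve transfer roughly fourfold, while the familiar 42°C shock offers no clear benefit. That guidance rests on one strain, and the mechanism is unknown, so your isolate needs its own pilot.

1. Grow the donor for about 9 hours. Grow several independent recipient cultures anaerobically for about 6 hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione. Replicates separate real gains from noise.
2. Harvest at 3,500 × g for 5 minutes and wash in antibiotic-free medium to prevent drug carryover.
3. Divide each recipient culture into three. Give one portion 12% (vol/vol) ethanol for 15 minutes, give another 42°C for 15 minutes, and leave the third untreated. Count viable cells before and after to measure killing.
4. Wash every portion, so that handling is equal and no ethanol reaches the donor.
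5. Combine with donor in 1 mL of supplemented broth and pellet at 1,500 × g for 5 minutes to bring the cells together.
6. Spot on Columbia agar with hemin, menadione and 300 µM DAP, which sustains the donor. Incubate anaerobically at 37°C for 18 to 20 hours.
7. Select anaerobically with 5 µg/mL thiamphenicol, omitting DAP to eliminate the donor.
8. Record transconjugants per recipient and per mating. Choose the treatment and donor ratio by total yield, because killing can inflate the per-recipient figure. Reduce the dose or exposure if survival is poor.
9. Scale up. Recovering all k barcodes with 95% probability takes k × ln(20k) independent transconjugants, or 120 here. Divide by your measured efficiency. At the untreated F. animalis rate of 10^-8 to 10^-7, that means 1.2 to 12 billion recipients.
10. Pick extra colonies and genotype them, because siblings and uneven pools reduce coverage.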